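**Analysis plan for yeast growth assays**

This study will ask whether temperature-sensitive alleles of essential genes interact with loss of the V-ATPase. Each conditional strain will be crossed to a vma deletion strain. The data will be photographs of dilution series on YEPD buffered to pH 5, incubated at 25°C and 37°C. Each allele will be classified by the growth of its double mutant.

We will not assume that single mutants fail at 37°C, because this medium suppresses glc7-12 and rsp5-1. For those alleles, we predict clear single-mutant growth and very poor double-mutant growth. The evidence is qualitative and may not extend to other alleles.

Each conditional mutant will therefore first be spotted beside wild type on buffered and unbuffered YEPD at both temperatures. Growth at 37°C confined to buffered plates will count as suppression. Growth on both will prompt strain and incubator checks.

All four genotypes will then share each pH 5 plate. Replicates will be independent spores isolated at 25°C, with vma status confirmed by poor growth at pH 7.5.

Using fitness relative to wild type on that plate, we will subtract the product of the single-mutant values from the double-mutant value. A consistently negative score will indicate an interaction. Where a single mutant fails to grow, the interaction will be reported as untestable. Claims about restored protein function will require a separate assay.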